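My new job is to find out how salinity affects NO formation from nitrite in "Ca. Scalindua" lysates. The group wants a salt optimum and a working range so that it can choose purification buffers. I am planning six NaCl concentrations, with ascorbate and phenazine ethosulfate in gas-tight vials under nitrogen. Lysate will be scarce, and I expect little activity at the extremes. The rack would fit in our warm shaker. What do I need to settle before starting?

The ends of the curve worry me most. If my incubation costs signal, weak activity will sink into the blank and I will report too narrow a range.

That makes the shaker a real choice. Kuenenia preparations give lower rates when shaken in this assay, even though they give higher rates with more headspace, which seems to relieve inhibition by NO. Scalindua is another genus, and I can't count on either effect there.

I'll start with 0.3 mL per 20 mL vial, which also saves lysate. Before the salt series, I'll use one batch at a middle salinity for standing and shaken triplicates, each with lysate-free blanks. Temperature, gas volume and anoxic technique must match. Nitrite loss at two and four hours, less the blanks, will give me the rates to compare.

Shaking gets into the protocol only if it wins by a margin well outside my replicate noise. Otherwise all six salinities will sit still in the dark, and I'll choose the buffers from that curve.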